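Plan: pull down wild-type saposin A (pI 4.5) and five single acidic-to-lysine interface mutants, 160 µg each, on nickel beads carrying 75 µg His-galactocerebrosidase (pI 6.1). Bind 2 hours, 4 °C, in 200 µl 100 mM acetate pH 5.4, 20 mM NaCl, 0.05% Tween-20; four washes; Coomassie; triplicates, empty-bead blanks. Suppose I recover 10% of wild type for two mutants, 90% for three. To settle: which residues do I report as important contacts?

Let's start with the charges. At pH 5.4, saposin A is negative and the enzyme is mildly positive, and each lysine swap adds about two charge units. Could we just be weakening a general attraction? That would have to cost us 90% of recovery, yet three mutants with essentially the same charge change barely move. So position matters. Likewise, any His-tag loss at this pH should affect all tubes alike, and we can normalise to the enzyme band.

Could the two weak binders be misfolded? Saposin A is held by three disulfides and should tolerate surface substitutions, so that is unlikely if they purify like wild type.

Now the amounts. We have roughly 90 µM saposin against 5 µM enzyme, giving at most about 9 µg bound at one-to-one stoichiometry. A tenth of a reasonable recovery should still show on Coomassie. That excess could hide modest affinity losses, although four washes will expose substantially faster dissociation.

We report the two residues whose mutants give 10% as important interface positions, where charge reversal strongly disrupts binding. The other three tolerate lysine under these conditions, though they may still touch the enzyme. We shouldn't translate those recoveries into affinities or claim particular salt bridges.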